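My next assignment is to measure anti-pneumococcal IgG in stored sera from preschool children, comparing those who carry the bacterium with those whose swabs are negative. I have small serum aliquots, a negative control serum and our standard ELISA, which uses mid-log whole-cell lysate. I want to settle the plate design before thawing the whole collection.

How the coating bacteria are grown affects how much antibody a lysate ELISA detects. In colonized mice and adult carriers, sera generally react weakly with mid-log broth lysate and more strongly with biofilm lysate from a good biofilm former. Loading equal protein doesn't remove the gap, because it doesn't equalize each antigen.

Why should biofilm lysate do better? Probably because pneumococci live in the nose as biofilms and induce antibodies to proteins that broth cultures underrepresent. It could also be that the biofilm cultures are simply older and richer in those antigens for that reason. My plan is the same under either explanation.

What does affect my plan is that the pattern isn't established for children, so I'll begin with a pilot.

1. I'll check our coating strain by crystal violet staining and include TIGR4 if ours makes little biofilm. A poor former could make the whole pilot misleading.
2. I'll dilute a culture 1:100 into Todd-Hewitt broth with yeast extract in a 100 mm polystyrene dish and grow it for 24 hours at 37°C in 5% CO₂.
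3. I'll wash the adherent layer twice, collect it in 1 mL PBS and pellet it. I'll also harvest a separate broth culture at an optical density of 0.3–0.5.
4. I'll give both the same detergent lysis, measure protein and coat separate wells at 2 µg/mL in PBS overnight at 4°C.
5. I'll titrate a few sera from each group of children on both coatings, with dilutions spanning 1:1,000 and the negative control alongside.

Then I'll ask whether biofilm lysate lifts the signal relative to that control or changes the gap between the groups. If it does either, coating matters in this assay, and I'll run and report the full collection on both.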